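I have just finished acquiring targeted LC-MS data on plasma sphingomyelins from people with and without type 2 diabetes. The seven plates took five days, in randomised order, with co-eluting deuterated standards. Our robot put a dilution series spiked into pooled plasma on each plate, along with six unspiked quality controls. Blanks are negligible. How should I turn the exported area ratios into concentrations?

The natural first move is to combine all the calibrators into one regression. That applies an average slope to the whole week, although sphingomyelin response can shift relative to even a co-eluting deuterated standard. Randomisation protects your group comparison from bias, but any shift still adds scatter and distorts individual values.

Instead, fit seven lines of area ratio against added concentration, weighted by 1/concentration. For discovery purposes, each needs r² above 0.99 and at least six standards within 25% of nominal.

Next, use the timestamps to find the closest valid line for every sample and control, even if it belongs to the neighbouring plate. Calculate concentration as area ratio divided by that line's slope. Do not subtract the intercept, because yours contains the plasma's endogenous sphingomyelin.

Finally, view slopes and controls in run order, and compare the controls' coefficient of variation with the single-curve result. Aim for 25% or less, without trends or steps. This approach has not been shown to beat control-based LOESS smoothing, so judge it by those checks.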